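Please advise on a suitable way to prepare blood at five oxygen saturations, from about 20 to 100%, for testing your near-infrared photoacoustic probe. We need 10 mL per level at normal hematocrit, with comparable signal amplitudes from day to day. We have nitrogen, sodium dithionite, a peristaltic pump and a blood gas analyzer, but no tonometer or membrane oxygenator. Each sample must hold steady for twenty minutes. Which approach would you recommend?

I would prepare oxygenated and nitrogen-deoxygenated stocks from the same blood and mix them in sealed syringes. This keeps the cells intact and hemoglobin constant, both of which matter for amplitude.

1. Start with about 70 mL of fresh heparinized blood, adjusted to the same hematocrit each day.
2. Swirl half under air for 15 minutes to bring it near 100%.
3. Rotate the rest as a thin film in a 1 L flask at 37 °C under humidified nitrogen until it reads 20% or less. Allow an hour or more, and avoid bubbling, which lyses cells. Use nitrogen with 5% carbon dioxide if available, since rising pH hinders deoxygenation.
4. Transfer into nitrogen-flushed syringes without headspace. With a 20% stock, low to high volumes of 10:0, 7.5:2.5, 5:5, 2.5:7.5 and 0:10 mL give roughly 20, 40, 60, 80 and 100%.
5. Measure in a sealed cell at a fixed temperature, inverting between readings to prevent settling. Skip the pump, since silicone tubing admits oxygen and rollers damage cells.
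6. Check saturation before and after the twenty minutes, using co-oximetry rather than a calculated value. Spin a little to check for hemolysis, and remake any sample with clearly red plasma, since substantial lysis can lower amplitude while the analyzer's total hemoglobin stays the same.

If nitrogen is too slow, add freshly dissolved, buffered dithionite to the low stock in steps of about 0.5 mg/mL. Stop while a little oxygen saturation remains, because excess will consume oxygen in your mixtures.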